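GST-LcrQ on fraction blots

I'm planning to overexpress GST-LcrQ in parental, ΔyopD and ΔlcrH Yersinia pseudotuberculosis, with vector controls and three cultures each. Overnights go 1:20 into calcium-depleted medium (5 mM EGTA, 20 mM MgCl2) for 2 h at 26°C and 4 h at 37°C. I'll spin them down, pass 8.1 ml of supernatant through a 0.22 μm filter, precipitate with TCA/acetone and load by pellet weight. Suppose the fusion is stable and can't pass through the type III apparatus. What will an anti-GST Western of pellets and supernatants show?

Let's start with where the fusion can go. GST contributes about 26 kDa and LcrQ about 12 kDa, so we are following a cytoplasmic protein of roughly 38–39 kDa. Calcium depletion at 37°C triggers type III secretion, and deleting yopD or lcrH relieves repression of Yop synthesis. Neither change gives an exit to a protein that cannot pass through the apparatus. The strains may differ in how well retained LcrQ represses Yops, but anti-GST reports only the fusion's amount and location.

We should ask whether lysis could put it in the supernatant anyway. The filter removes intact cells but passes released protein, which TCA then concentrates. Suppose, roughly, that we load 1–2 ml of culture's worth of supernatant against 0.1 ml's worth of pellet. Lysis of 0.1% would give 1–2% of the pellet signal, and we would need 5–10% lysis for comparable bands. Loading the entire precipitate would lower that threshold to about 1%, so a trace on a long exposure is conceivable.

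Do we have a reason to expect substantial lysis? Low calcium restricts growth, and these mutants are prone to restriction at 37°C, but restricted cells generally remain intact. EGTA also strongly prefers calcium, leaving most of the 20 mM magnesium available to stabilise the outer membrane. Loading by pellet weight roughly compensates for the growth differences.

We therefore expect a clear band near 38–39 kDa in the pellets of all three strains expressing the fusion, with essentially none in their supernatants. The vector controls will lack that band, although a vector expressing GST alone will give a pellet band near 26–28 kDa. If a faint supernatant band appears, we can reprobe for a cytoplasmic protein such as RpoA to check for matching leakage.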